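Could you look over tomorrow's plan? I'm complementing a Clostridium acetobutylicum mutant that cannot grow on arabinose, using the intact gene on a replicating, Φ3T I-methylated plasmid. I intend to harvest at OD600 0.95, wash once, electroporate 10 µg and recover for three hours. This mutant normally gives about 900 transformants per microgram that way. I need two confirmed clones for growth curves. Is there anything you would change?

Harvest at OD600 0.95 as planned, and keep your single wash and three-hour recovery. Late harvesting becomes a handicap with libraries or non-replicating vectors, where I would collect five times the volume at OD600 0.2–0.25 and wash twice. Results with that vary by laboratory, so you would check it with a control plasmid first. Your plasmid replicates, however, and you need just two clones from an expected 9,000. Plate a couple of dilutions on selective medium, restreak several colonies and confirm the insert.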